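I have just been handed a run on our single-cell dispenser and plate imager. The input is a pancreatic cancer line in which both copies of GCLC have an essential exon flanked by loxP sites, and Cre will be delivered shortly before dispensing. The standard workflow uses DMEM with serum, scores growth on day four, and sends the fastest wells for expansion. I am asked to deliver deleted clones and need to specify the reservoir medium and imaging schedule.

Using Cre changes nothing about what the cells will lack. Each will sit alone, unable to make glutathione and without wild-type neighbours to help it.

My first thought is an antioxidant against ferroptosis, but these nulls mostly undergo apoptosis, so I would be blocking the wrong death. I cannot count on glutathione ethyl ester to restock them either.

I will fill the reservoir with medium containing 3 mM reduced glutathione and 100 µM β-mercaptoethanol. For 50 mL, I need 46 mg of glutathione, freshly dissolved in water, and 91 µL of 55 mM stock. Both stay in for every later feed and passage.

The day-four score worries me too. Glutathione alone would look adequate then and still leave me almost without colonies. I will image on days 10 and 17 and override the fastest-well rule, since true nulls lag even when supplemented. Sequencing and a blot will identify them.

The evidence covers few lines, and other labs' results are mixed. I will therefore replate a verified clone at 2,000 cells per 60 mm dish and compare colonies with both additives, glutathione only and neither.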